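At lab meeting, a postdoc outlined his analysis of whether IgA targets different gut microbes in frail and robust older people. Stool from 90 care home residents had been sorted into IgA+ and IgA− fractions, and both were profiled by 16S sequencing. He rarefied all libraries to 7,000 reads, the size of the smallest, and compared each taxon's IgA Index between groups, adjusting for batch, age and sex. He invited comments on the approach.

Equal final read counts do not guarantee comparable scores. A resident whose fractions began at 70,000 and 7,000 reads may score differently from one whose fractions began level, even with identical coating. Such differences could imitate a frailty effect or bury one. How large this bias usually is, and which way it runs, remain uncertain, so he should test for it.

He should retrieve the starting totals, calculate rel_depth = log2(IgA+ reads / IgA− reads) per resident, and chart it by frailty and batch. A Euclidean PERMANOVA of the index profiles should assess rel_depth and batch before frailty, with permutations inside batches. His taxon models then become index ~ frailty + rel_depth + batch + age + sex, followed by false discovery control and bootstrapping.

Both sets of estimates belong in the report, with caution attached to any that adjustment erases. The sorter's cell counts and IgA+ percentages can indicate whether the imbalance has a biological source. If rel_depth almost completely separates frail from robust residents, he must resequence or acknowledge the confounding.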